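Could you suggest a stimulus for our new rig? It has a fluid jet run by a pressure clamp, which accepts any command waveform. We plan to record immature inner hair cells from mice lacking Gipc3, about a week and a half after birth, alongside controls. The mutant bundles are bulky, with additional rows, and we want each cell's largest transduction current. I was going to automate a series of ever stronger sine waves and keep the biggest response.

Supervise that series and stop when the peaks flatten, or earlier to protect the bundle, because excessive pressure can tear rows apart and reduce current. At that amplitude, program two matching bursts with a pressure step toward the tallest row between them.

Your mutants will look control-like with sine waves alone, which probably leave functional channels unopened, but they give more current following the step. Divide the mean second response by the mean first to express the gain. Run this waveform in both groups, and report the two currents for every cell.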